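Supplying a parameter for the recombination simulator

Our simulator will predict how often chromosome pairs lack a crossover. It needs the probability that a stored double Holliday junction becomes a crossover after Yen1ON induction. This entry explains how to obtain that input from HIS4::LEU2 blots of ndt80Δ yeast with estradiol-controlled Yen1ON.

1. Check whether uninduced products keep rising, because continuing DNA breaks inflate Yen1ON's crossover share and would distort the predictions.
2. If they rise, split a REC104-FRB anchor-away culture at seven hours, after junctions form. Add DMSO to one half, and 1 µg/mL rapamycin to the other to halt breakage.
3. At eight hours, divide each between 4 µM β-estradiol and vehicle. Rapamycin alone should plateau, confirming shutdown.
4. Compare eight-to-twelve-hour gains, subtracting vehicle in the DMSO pair, to expose break-dependent bias.
5. Enter crossover gain divided by total product gain from the induced rapamycin culture, expecting about one half.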